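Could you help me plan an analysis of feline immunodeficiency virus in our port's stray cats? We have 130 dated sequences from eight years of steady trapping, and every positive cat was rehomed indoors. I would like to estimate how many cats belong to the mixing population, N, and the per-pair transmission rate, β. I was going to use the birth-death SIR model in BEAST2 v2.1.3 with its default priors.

Use that run for removal and sampling rates, which are its strength. Even when converged, it may give you five times too many cats and a tenth of the true β. Cross-check those two with kernel-based approximate Bayesian computation.

First, build a rooted, time-scaled, bifurcating maximum-likelihood tree. Simulate ten trees per proposal, randomly pruned to 130 tips. Ladderize every tree and rescale it to a mean branch length of one.

Next, calculate K by adding Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) across all between-tree pairs of internal nodes. Here d² totals the squared differences in child branch lengths, and tips or mismatched child configurations score zero. Average K(A,B)/√[K(A,A)K(B,B)] across simulations to get k.

Finally, take 10,000 steps with uniform priors and symmetric proposals, accepting with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t.

Suspect the bias if βN is similar between methods but BEAST2's N is higher. Not every lab finds it, so try both pipelines on simulated cat epidemics with known parameters.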